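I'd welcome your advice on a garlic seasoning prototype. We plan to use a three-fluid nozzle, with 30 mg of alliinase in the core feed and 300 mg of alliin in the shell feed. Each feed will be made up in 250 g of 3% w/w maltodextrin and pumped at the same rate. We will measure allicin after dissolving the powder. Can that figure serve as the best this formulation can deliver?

That figure would understate your formulation by more than a fifth, and it might tempt you to blame heat damage and buy more enzyme. With equal maltodextrin feeds, putting alliinase in the core leaves the powder deficient in usable alliin. Even fresh enzyme added to the dissolved sample leaves the gap open. The same ingredients reach their theoretical yield when the enzyme is fed outside.

Your quantities are already right, with enzyme and substrate at 1:10 and alliin at 2% of the 15 g of carrier. Change the plumbing so that alliin enters the core channel and alliinase the shell channel, and pump each at 2.5 mL/min. Set the inlet to 120 °C and let the outlet go no higher than 50 °C. The enzyme tolerates this mild drying in maltodextrin well.

Collect the powder into a dry, airtight jar. Assay a weighed portion an hour after dissolving it, against a ceiling of 0.46 mg allicin per mg alliin, equivalent to 138 mg for everything you feed. Swap the lines before you start, and use that batch as your benchmark.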